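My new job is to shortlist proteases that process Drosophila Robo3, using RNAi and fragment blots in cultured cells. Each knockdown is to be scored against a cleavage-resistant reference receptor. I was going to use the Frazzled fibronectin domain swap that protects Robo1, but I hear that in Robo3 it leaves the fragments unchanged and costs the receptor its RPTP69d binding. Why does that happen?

The fragments do persist in culture, and detectable binding does vanish. Perhaps the enzyme cuts elsewhere or accepts the foreign domains, or perhaps fragments generated inside cells or after lysis hide a real change in shedding. I can't say what breaks the binding, though its loss very likely explains why RPTP69d no longer lifts surface levels.

This chimera can't anchor my scores. I'll locate the cut, try small substitutions there, and adopt a reference only if, beside wild type, it releases less ectodomain into the medium, co-immunoprecipitates with RPTP69d and keeps the surface response.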